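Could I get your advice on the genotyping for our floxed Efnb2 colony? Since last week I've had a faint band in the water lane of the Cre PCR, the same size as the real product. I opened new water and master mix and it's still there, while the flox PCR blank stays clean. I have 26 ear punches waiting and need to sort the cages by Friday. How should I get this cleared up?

Your Cre primers are the likeliest culprit, since you've replaced the water and mix. Next comes Cre amplicon on pipettes or racks, which wouldn't show in the flox PCR.

Order new primers today. Clean the bench and equipment with fresh 10% bleach, rinse, and set up with filter tips away from the gel area. Run duplicate blanks comparing old primers with a fresh dilution, using borrowed clean pipettes. If only the old dilution gives bands, bin it. If both do, suspect the stock, and if neither does, your pipettes or bench.

Once blanks are clean, run all 26 with known positive and negative DNA at about 30 cycles, repeating any faint positives. If Friday gets close, borrow primers targeting another part of the transgene, which won't amplify the old product.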